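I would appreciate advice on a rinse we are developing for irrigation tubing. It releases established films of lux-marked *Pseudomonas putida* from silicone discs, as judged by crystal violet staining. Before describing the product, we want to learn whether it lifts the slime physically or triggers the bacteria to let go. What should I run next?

Most people would add preservative-strength sodium azide, but that can leave attached cells responsive. *Salmonella* films can need roughly 6% (w/v) for 2 hours, a tentative guide for your species. Test 0.5–10% on your discs, recording light every 15 minutes, and select the lowest dose that sustains background readings with biomass intact. After pretreatment, compare rinse against vehicle with azide continued or withdrawn. Release only after withdrawal implicates active cells, while release in darkened films suggests physical lifting. Azide is potentially lethal, so weigh it in a fume hood and wash it away before acidic staining.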